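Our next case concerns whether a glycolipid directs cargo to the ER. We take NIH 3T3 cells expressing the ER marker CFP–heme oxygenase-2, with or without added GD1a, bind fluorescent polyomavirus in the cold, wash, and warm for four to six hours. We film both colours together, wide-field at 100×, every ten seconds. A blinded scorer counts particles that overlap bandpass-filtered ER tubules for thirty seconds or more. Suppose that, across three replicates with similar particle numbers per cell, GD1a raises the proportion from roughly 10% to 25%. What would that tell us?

If this result misled you, the step to revisit would be equating overlap with arrival, which blinding cannot check. The ER is extensive, so some particles will lie over it by chance. However, your thirty-second rule removes brief crossings, and stationary coincidences should affect both groups similarly. Even if the whole 10% baseline were accidental, GD1a would need to increase ER coverage or particle stalling roughly two-and-a-half-fold to produce 25%. That is unlikely in the same cells with similar particle loads. Shared background would more probably shrink the true fold change.

The other blind spot is virus inside endosomes touching the ER, which wide-field imaging cannot distinguish from virus in the lumen. Such contacts can persist and probably contribute some counts. To explain the whole increase, though, GD1a would have to hold extra virus beside the ER without delivering it, which fits poorly with its role as a receptor for productive infection through that organelle.

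I would read your result as showing that GD1a increases the fraction of virus stably associated with the ER by about 15 percentage points, supporting ER targeting beyond simply binding more virus. The 25% measures association, so a count of particles inside the lumen would need electron microscopy.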